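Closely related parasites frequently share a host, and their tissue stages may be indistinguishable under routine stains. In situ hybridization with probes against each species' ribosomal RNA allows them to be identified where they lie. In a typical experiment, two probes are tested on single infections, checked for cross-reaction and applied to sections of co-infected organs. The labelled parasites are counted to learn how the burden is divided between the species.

A probe can be specific without finding all of its targets. Shares calculated from the summed species counts conceal such omissions and overstate the more easily detected parasite. Because the omissions vary between specimens, each specimen needs its own reference count.

Obtain this by applying a genus-wide probe to a section lying between the two species sections. Measure parasites per unit area in corresponding regions, giving species densities A and B and genus density G. Replicate genus sections show how large a difference chance can produce.

Use A/(A + B) only if A + B agrees with G. If the sum is clearly too high, examine probe specificity and the quality of the genus stain. If it is too low, leave the fraction 1 − (A + B)/G unassigned. Since none or all of those parasites could belong to the first species, its share runs from A/G to 1 − B/G, before sampling error. Predominance requires a lower bound clearly above one half.

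This reasoning holds when only two species are present and the genus probe detects them equally. Without the reference count, the slides support detection only.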